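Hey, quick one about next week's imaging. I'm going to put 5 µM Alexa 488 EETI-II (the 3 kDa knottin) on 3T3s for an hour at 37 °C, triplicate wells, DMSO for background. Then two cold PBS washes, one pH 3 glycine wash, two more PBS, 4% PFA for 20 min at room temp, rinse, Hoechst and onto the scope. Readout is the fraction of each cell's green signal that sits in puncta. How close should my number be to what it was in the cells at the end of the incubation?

The number will hold as long as processing doesn't move the peptide or strip one internal pool much more than another. Cold washes largely halt trafficking, and a brief acid wash removes surface-bound material while leaving endosomal contents alone. Alexa 488 is also insensitive to pH over the endosomal range, so losing the pH gradients on fixation won't suddenly brighten the puncta.

The step I'd think about is the PFA, because a 3 kDa peptide with few amines, some already occupied by dye, won't crosslink efficiently. For that to shift your fraction much, though, either vesicles would have to empty or a large free cytosolic pool would have to wash out. You aren't using detergent or methanol, and PFA alone generally leaves endocytosed cargo largely in place. EETI-II also isn't one of the strongly cationic peptides that coat the cell surface and then relocate to the nucleus during fixation. It should enter mainly by endocytosis, with little reaching the cytosol in an hour, so there is little diffuse signal to lose. As a rough illustration, if 90% were punctate and you lost half of the remainder, you would read about 95%.

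Image the same day, subtract the DMSO background and use one puncta threshold throughout. Your number should be close to the punctate fraction of internalised peptide at the end of the incubation, and I'd expect it to be high.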